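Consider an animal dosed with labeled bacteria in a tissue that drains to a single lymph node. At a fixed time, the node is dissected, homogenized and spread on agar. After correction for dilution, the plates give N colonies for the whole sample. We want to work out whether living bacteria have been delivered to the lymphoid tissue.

Homogenizing pools bacteria from attached tissue (A), capsule and subcapsular sinus (C), B-cell zones (B) and T-cell zones (T). Therefore N = A + C + B + T.

Entry requires B + T > 0, which the sum cannot establish, since A + C alone can reach hundreds to a thousand.

Separating the terms requires preserved anatomy. Section matched, untrimmed nodes, stain for B220 and CD3, image whole sections including margins, and count intact bacteria in each compartment. From those counts, report (B + T)/(A + C + B + T) per animal, alongside culture to establish viability.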